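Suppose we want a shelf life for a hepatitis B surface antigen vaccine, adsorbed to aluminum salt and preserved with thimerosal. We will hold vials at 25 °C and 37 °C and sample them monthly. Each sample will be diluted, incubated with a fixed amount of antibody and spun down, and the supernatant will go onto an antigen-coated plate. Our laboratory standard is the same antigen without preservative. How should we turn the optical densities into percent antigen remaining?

Most of you would fit the standard and read every vial against it. That assumes one curve shape for everything. With type 1 and type 3 poliovirus-like particles on aluminum phosphate, 0.005% thimerosal lowers the maximum signal and changes the slope, even unheated. Your hepatitis assay might behave similarly, and because less color reads as more antigen, you could overstate potency.

So spend one plate first. Run antibody with dilutions of antigen-free placebo and of unheated vaccine at full and half antigen content, each with and without full-strength thimerosal. Watch the placebo above all. It has no antigen to capture antibody, so a lowered signal there is assay interference.

If you see that, try an identically formulated reference kept at 4 °C. Fix its fitted plateaus and slope for the heated samples, and take 100 × reference EC50/sample EC50, the EC50 being the curve's midpoint concentration. Remember that this hides any decay in the reference itself.

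Adopt that reference if known samples give 80–120% recovery with at most 20% relative standard deviation. If the placebo is unaffected and the unheated curves coincide, keep your usual standard.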